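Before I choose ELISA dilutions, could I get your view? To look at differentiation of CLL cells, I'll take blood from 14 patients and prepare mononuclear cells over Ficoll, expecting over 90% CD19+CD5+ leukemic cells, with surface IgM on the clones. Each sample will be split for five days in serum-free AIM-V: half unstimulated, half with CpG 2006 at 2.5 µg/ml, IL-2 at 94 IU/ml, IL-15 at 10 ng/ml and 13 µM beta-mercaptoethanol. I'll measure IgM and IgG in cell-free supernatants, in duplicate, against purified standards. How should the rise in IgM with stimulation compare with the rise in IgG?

CpG acts through TLR9 and, with IL-2 and IL-15, pushes CLL cells towards antibody secretion. They mostly secrete the isotype they already express, with little switching in five days, and your clones carry IgM.

Could leftover normal B cells be making most of that IgM? They do respond to CpG, but your non-leukemic fraction will be mainly T cells, NK cells and monocytes, leaving normal B cells at roughly 1% or less. They would have to outsecrete the clone by around a hundredfold per cell, and this cocktail stimulates the clone too, so that seems unlikely. They might contribute a little IgG.

So I'd expect IgM to rise clearly, by an amount that varies considerably between patients, while IgG stays near baseline or rises only slightly. As rough starting points, try stimulated supernatants at 1:10, 1:100 and 1:1,000 for IgM, and unstimulated ones at 1:2 and 1:10. For IgG, run both conditions neat and at 1:5.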